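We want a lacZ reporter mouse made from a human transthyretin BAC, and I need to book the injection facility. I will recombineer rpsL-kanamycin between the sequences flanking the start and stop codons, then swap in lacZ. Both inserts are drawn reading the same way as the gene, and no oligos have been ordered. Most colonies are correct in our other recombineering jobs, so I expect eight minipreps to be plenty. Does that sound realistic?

An estimate based on your other jobs would promise mostly correct colonies where the usable yield may be zero. At human transthyretin, a cassette pointing with the gene fails to give stable intermediates, whereas the reversed one is recoverable. Having its own promoter and being temporary do not spare it from propagation in E. coli.

Reverse the cassette before ordering. Written 5′ to 3′, your forward primer is the 50 sense bases preceding the start codon, then the reverse complement of the cassette's final 24 bases at the kanamycin end. Your reverse primer is the reverse complement of the 50 bases following the stop codon, then the cassette's first 24.

Prescreen a 96-well plate across both junctions, remembering that the kanamycin end now lies upstream. Confirm positives by pulsed-field digest, move their DNA into fresh streptomycin-resistant cells, and check that the digest and streptomycin sensitivity persist.

Then restore recombineering and exchange in lacZ, facing with the gene. Book injections after retransformation, digestion and sequencing. The cause is unknown and the evidence is locus-specific, so test both directions for unfamiliar genes.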